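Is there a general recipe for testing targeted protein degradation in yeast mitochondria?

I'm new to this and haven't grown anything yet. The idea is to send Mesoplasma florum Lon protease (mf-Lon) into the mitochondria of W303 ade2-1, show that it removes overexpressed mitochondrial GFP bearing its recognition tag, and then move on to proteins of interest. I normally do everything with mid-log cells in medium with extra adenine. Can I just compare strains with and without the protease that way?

Best answer: Change the culture conditions, or a good strain will look like a failure. In W303 ade2-1, that reporter is visibly depleted only once the cells are running out of adenine. Both mid-log harvesting and extra adenine keep them from getting there.

For a yes-or-no result, do this:

1. Prepare 0.67% yeast nitrogen base without amino acids and 2% glucose. Per liter, add 19 mg adenine, 380 mg leucine, 76 mg of each remaining standard amino acid and 7.6 mg para-aminobenzoic acid, plus uracil if needed.
2. Inoculate your test strain, a protease-free control and an untagged GFP control.
3. Shake for 16–18 hours at 30°C and 180 rpm. Do not dilute back in the morning.
4. Measure GFP. Expect most test cells to have lost the bulk of their signal. They will be adenine-starved and contain pigment that shows up in the mCherry channel.

To choose when loss begins, grow the same strains with 50 mg/L adenine to OD600 1.2–1.5. Wash them, resuspend at roughly OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine, and allow at least 2–3 hours. Collect the controls at the same times, because untagged GFP gets brighter.

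When you move on, bear in mind that bright GFP doesn't prove the protease is idle, and a scarcer protein might be depleted even in high adenine. Split high-adenine cultures of each tagged strain, with and without mf-Lon, into 50 and 2 mg/L adenine at equal glucose. After about four hours, compare the mitochondrial target with its protease-free match. Blot isolated mitochondria if the protein also lives elsewhere.

If neither condition shows loss, run the GFP reporter and verify genotype, protease expression and tag. If both do, rely on protease-free and protease-only strains as your controls. If only low adenine does, use the timed shift.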